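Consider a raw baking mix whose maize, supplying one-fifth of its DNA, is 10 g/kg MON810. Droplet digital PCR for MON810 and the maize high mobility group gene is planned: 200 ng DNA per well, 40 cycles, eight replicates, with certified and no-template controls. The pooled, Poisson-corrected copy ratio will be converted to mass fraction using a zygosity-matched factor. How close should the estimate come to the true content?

If this estimate came out wrong with clean controls, I would first suspect something about the mix that the certified material does not share, starting with the dilution of maize by other ingredients. Your 200 ng contains about 40 ng of maize DNA, or roughly 15,000 reference copies. At 10 g/kg in hemizygous material, that gives roughly 55 to 85 MON810 copies per well. Even allowing for unread droplets, eight wells should count about 300 to 500, with a counting error near 5%. That is ample, and the other ingredients drop out of the ratio because the reference is maize-specific.

Next I would suspect unequal loss of the two targets through degradation or inhibition. One would have to suffer substantially more than the other to matter. The mix is unbaked, both amplicons are short, and endpoint counting tolerates moderate inhibition, so this is unlikely.

The last suspect is the conversion. Embryo and endosperm carry different transgene proportions, so an unusual milling fraction could depart from the factor. Matching zygosity handles the major, roughly twofold, source of error, and nothing here suggests an unusual fraction.

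You should get close to 10 g/kg, roughly within 10 to 20%, or about 8 to 12 g/kg, for a well-mixed sample. Report that as MON810 per kilogram of the maize ingredient, which is what the ratio measures.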